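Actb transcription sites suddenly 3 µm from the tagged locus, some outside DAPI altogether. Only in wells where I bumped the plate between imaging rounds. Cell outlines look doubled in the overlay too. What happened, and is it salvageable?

The plate almost certainly shifted when you bumped it, so your imaging rounds are out of register. Doubled outlines mean that whole cells are displaced in the overlay, which also explains transcription sites landing outside a DAPI mask from another round. It is very likely salvageable from the raw images.

For a quick check, overlay DAPI or brightfield from both rounds and draw lines between matching landmarks in several cells. They should show about the same 3 µm offset, in the same direction, as your spot pairs.

- If the offset is uniform, estimate the translation from beads or DAPI using phase correlation or Fiji's Correct 3D Drift, then apply it to every channel from that round.
- If it changes smoothly across the field, the plate also rotated, so use a rigid transform with rotation. Fit each field separately, and include z because the plate may have reseated at a different height.
- If neighbouring cells have different offsets, they have moved, deformed or partly detached. Register nuclei individually and discard any that changed shape.

Don't align on the Actb spots or the locus tag, as that would shrink the very distance you are measuring. Ideally, transform the spot coordinates to avoid interpolation, apply your usual chromatic correction, and redo the nuclear assignments. Drop cells that left the field or were clipped by the stack.

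Then put the unbumped wells through the same pipeline. Corrected distances should match theirs, typically within a few hundred nanometres, with no preferred direction. Check the remaining error on landmarks you didn't use for fitting. DAPI alignment is usually enough to assign a site to its allele, but may be too coarse for fine distances. If the error approaches the effect you're after, keep these wells for counts and intensities, and reimage or repeat them for distances.

Next time, clamp the plate, add 100 to 200 nm multicolour beads and record DAPI in every round.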